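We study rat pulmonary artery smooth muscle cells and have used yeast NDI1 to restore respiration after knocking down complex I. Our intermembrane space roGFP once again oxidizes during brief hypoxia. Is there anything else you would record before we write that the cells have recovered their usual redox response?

Yes, record from the matrix, since that is the side NDI1 faces. In mouse glomus cells, NDI1 makes matrix ROS climb during hypoxia when it would ordinarily drop, yet the intermembrane space looks normal. Your trace could conceal a similar change.

Express matrix roGFP in control and knockdown cells, each with and without NDI1. Calculate the hypoxic change in background-subtracted F400/F484 and confirm recovery. Compare against controls lacking NDI1, because it can override intact complex I. Glomus mitochondria are unusually oxygen-sensitive, so let these recordings establish the direction in your muscle cells.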